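Glance at the urine volumes after exercise, and you might decide that a concentrated milk drink hydrates best. But poorly absorbed carbohydrate keeps water in the gut, and the extra stool loss can erase the advantage. Intake minus urine counts that lost water as kept.

Or glance at a gland's RNA counts, and you might name its most abundant peptide. Some genes, for reasons unknown, pile up reads in an untranslated tail while yielding little peptide. Both numbers include something that their labels leave out.

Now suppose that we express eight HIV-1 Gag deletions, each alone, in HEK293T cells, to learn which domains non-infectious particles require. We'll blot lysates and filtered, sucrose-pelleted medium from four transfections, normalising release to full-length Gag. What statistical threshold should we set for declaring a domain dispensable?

Ask what the numerator contains. Particles are our absorbed water, or our coding reads. Gag shed in other forms, probably on vesicles, is our stool water or untranslated tail. It pushes release upwards, so a mutant that can't assemble might pass even a strict equivalence test.

No threshold on this ratio will do, because a strong band can occur with no recognizable particles. Label the axis "release of pelletable Gag", and make electron microscopy part of the decision. Fix cells at about 48 hours, from independent transfections, including the mutants that look normal. Call a domain dispensable only if thin sections show buds and free shells like the 100 nm spheres of full-length Gag.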